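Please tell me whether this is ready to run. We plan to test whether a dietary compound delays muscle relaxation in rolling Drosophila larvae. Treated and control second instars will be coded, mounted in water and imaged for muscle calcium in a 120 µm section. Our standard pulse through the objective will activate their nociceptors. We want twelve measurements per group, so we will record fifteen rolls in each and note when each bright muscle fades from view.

Your numbers assume that nearly any roll will display the event you want, yet you see about half the body and deliver the trigger to that same half. When behavior is aimed relative to its trigger, the recording can favor one stage so consistently that a few spare trials are no protection.

For you, the pulse influences whether the visible muscles are heading into the C-bend or emerging from it. Those heading in fade from view because they crowd together, whether or not they are still active. You would mostly be timing their entry into the bend, and could dismiss an effective compound or mistake slower rolling for slower relaxation.

Larvae roll toward the side where nociceptive input arrives, and light through the objective yields contracting views in about 80% of rolls. Stronger excitation of the nearest nociceptors is probably responsible. Fifteen rolls would leave you only two or three relaxing views per group.

Revise the plan before starting. Either raise each group to about seventy-two rolls, allowing six per usable recording, or switch both groups to activation of the downstream Goro command neurons, which has given both views, and establish its yield in a pilot. While the samples are still coded, label each roll's phase and keep the full counts. Then measure the fall in fluorescence only in identifiable muscles coming out of the bend.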